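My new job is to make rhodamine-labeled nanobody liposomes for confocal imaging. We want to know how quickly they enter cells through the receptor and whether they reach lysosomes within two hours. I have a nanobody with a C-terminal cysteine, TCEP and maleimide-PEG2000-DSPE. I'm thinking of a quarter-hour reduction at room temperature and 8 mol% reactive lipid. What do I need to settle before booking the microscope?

I should cut the reduction to 5 minutes at room temperature, with TCEP in 200-fold molar excess, and then desalt. My first idea can give an unexpectedly heavy conjugate, likely because the buried disulfide opens and accepts more PEG-lipids. That product is known for just one nanobody, from gels judged by eye, and whether it alters binding is an open question. I'll also replace half the maleimide lipid with methoxy-PEG-DSPE, making each 4 mol%. Before imaging, I'll run 5-minute and 15-minute products from one liposome batch beside free protein on SDS-PAGE. If the longer treatment increases the heavy fraction, I'll image the mildest preparation that couples well.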